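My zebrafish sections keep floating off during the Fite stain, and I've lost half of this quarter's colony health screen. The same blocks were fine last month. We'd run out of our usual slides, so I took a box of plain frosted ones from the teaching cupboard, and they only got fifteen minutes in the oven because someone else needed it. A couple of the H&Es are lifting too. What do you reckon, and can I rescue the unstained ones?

It's almost certainly the plain slides, made worse by the short bake. Uncoated glass grips poorly, and fifteen minutes can leave water under the section. The lifting H&Es also point to adhesion. The unstained ones have a fair chance if they're still in wax:

1. Dry them upright, overnight at 37°C, then bake for an hour at 60°C.
2. Try one or two first, alongside a positive control. Keep the usual oil and xylene dewax, since it protects acid-fastness.
3. Stain them flat, rinse by dipping, and blot very lightly without dragging.

If those still lift, recut onto charged or poly-L-lysine slides, using a clean water bath without gelatin, and dry and bake as above. I'd recut the lost cases now anyway, trimming as little as possible and taking spares, since small granulomas soon cut out. If a block is exhausted, ask a histology lab about transferring its remaining sections to charged slides before you risk staining them.

Don't score fish with partly lost sections as negative, as the missing tissue may have held the bacilli.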